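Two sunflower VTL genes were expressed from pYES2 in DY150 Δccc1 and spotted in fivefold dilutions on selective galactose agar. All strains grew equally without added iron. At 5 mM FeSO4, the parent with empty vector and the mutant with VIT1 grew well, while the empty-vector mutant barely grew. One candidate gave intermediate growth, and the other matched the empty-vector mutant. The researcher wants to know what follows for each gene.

Each spot reflects how well its cells cope with cytosolic iron. Losing Ccc1 removes a major route into the vacuole, so the empty-vector mutant sets the baseline, and a protein that removes iron lifts growth above it.

The host also contributes to that growth. This becomes a concern when a VTL fails in BY4741, which can conceal rescue that DY150 would reveal. These cells are already DY150, so no change of strain is called for, and the plates can be read in the ordinary way.

Equal growth without added iron argues against uneven loading or toxic constructs. Separation of the controls shows that the iron dose is selective. Each candidate can therefore be compared directly with the baseline.

The first exceeds it and partially complements. That supports iron export from the cytosol, without distinguishing vacuolar storage from export out of the cell or establishing metal specificity.

The second does not complement under these conditions. The researcher should try lower iron concentrations, then check that the protein accumulates and where it localises. Even continued failure would leave transport in sunflower possible.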